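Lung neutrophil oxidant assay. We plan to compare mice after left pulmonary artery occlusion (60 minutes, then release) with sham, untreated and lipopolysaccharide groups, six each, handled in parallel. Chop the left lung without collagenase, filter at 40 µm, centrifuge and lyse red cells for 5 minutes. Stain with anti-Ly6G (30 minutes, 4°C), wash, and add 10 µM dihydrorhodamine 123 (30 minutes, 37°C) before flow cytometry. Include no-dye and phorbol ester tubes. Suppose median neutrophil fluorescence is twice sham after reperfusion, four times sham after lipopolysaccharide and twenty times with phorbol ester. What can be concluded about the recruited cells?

Dihydrorhodamine reports oxidant formed during the final incubation, more than an hour after the cells leave the lung. Chopping, lysis and antibody staining could stimulate them, or their activation could fade. However, all groups receive the same handling, so creating a twofold difference would require a selective effect on reperfused cells. Greater responsiveness to handling would itself indicate priming acquired in the animal. The twentyfold phorbol ester response shows that processing has neither exhausted the cells nor saturated the assay, and the lipopolysaccharide result shows that differences established in vivo survive isolation.

Sampling is the other consideration. Chopping without collagenase favours easily released cells, and Ly6G does not separate capillary-sequestered neutrophils from those in tissue. Blood contamination would probably dilute the difference, while a doubled median implies a broad shift that a few bright cells could not produce. Assigning the effect specifically to extravasated cells would need intravascular labelling.

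Provided the no-dye signals are low and similar, neutrophils recovered from the reperfused lung are activated or primed, giving about twice the sham oxidant signal per cell. This is less than after lipopolysaccharide and far below their stimulated capacity. Because the measurement is per cell, greater neutrophil numbers alone cannot explain it, although the ratios are relative ex vivo readings and do not give oxidant production rates in the living lung.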